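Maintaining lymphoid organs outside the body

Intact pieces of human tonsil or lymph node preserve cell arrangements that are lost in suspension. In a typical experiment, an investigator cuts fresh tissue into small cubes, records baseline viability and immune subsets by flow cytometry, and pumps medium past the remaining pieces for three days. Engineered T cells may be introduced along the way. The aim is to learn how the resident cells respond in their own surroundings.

The mount strongly affects the outcome. Conventional collagen sponges allow lymphocytes to escape and give poorer survival, so agarose should replace them. Embed four 3 mm cubes in 300 µL of 0.5% agarose at 40 °C. Once it sets, perfuse with 10 mL of medium, moving 3 mL back and forth at 1 mL/min.

The tissue stays embedded during treatment. Although pore size would predict exclusion, a few circulating anti-CD19 CAR T cells enter and measurably deplete B cells within about two days. Evidence is limited to one laboratory, so pilot both mounts against fresh tissue.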